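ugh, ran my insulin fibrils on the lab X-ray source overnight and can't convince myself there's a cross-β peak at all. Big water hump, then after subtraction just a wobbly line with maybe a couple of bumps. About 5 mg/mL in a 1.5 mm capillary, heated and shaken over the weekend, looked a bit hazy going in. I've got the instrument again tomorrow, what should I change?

Concentrate the sample. At 5 mg/mL it is 99.5% water, so even good fibrils can be invisible on a lab source.

Tonight, spin 1 to 2 mL at 15,000 to 20,000 g for 30 minutes, or ultracentrifuge if little settles. Rinse the pellet with water at the same pH and respin, since salt crystals give misleading peaks. Suspend 5 to 10 µL of the thick slurry between two wax-tipped capillaries about 1.5 mm apart and let it dry overnight. Make several, because stalks break easily. A dried pellet fragment also works.

Mount it perpendicular to the beam, cover roughly q = 0.3 to 2 Å⁻¹, and start with 30 minutes plus an air background. Look for a sharp 4.7 Å reflection along the stalk (19° 2θ with copper) and a broader one near 10 Å across it. If it must stay hydrated, run the wet pellet for several hours and subtract supernatant measured in the same capillary.

Haze could also be amorphous aggregate, so check thioflavin T against unheated insulin today, or use TEM. Plenty of protein left in the supernatant with weak fluorescence means poor conversion. In that case, start again at pH 1.6 to 2 and 60 °C overnight, adding 0.1 M NaCl to speed things up.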